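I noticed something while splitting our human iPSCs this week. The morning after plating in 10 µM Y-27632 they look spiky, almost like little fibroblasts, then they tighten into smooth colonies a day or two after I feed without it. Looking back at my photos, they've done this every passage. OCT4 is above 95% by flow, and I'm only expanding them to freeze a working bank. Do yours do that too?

I don't keep cells myself, but that's a normal response to Y-27632. Inhibiting ROCK relaxes the actomyosin tension that keeps colonies compact, so cells look spiky until you remove it. With colonies tightening up every passage and OCT4 above 95%, there's no reason to change anything.

Keep withdrawing it after about 24 hours and go ahead with the bank, freezing at around 70 to 80% confluence with your usual mycoplasma and karyotype checks. Expect the same look when you thaw into Y-27632, and put a couple of those photos in the bank record so the next person recognises it.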